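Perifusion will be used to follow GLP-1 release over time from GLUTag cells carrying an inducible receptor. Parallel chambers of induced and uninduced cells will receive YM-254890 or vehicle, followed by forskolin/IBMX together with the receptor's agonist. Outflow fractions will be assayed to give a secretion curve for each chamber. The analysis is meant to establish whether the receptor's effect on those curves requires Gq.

The natural first move is to compare areas under the agonist curves with and without YM-254890. That comparison can misassign the inhibitor's own effect to the receptor. In static GLUTag incubations, even 100 nM suppresses forskolin/IBMX-evoked secretion without an introduced receptor. Scaling to prestimulation fractions would not correct a loss of stimulated release.

We will instead perifuse with 300 nM PMA, a phorbol ester whose response is spared in static assays, and verify this under flow. Induced and uninduced cells will each have buffer, PMA-only and PMA-plus-agonist chambers, with and without inhibitor. Because PMA can diminish a receptor's effect, we will also require a detectable agonist response with vehicle. Failing that, we will put 50 mM KCl through the same checks, as limited evidence suggests it is largely spared.

The endpoint will be the agonist area as a percentage of the matching stimulus-only area, shown with the raw curves. We will note that PMA might hide Gq signalling through protein kinase C. Once both checks pass, we will score a reduced effect as supporting Gq involvement and a clear, unaltered effect as not requiring Gq.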